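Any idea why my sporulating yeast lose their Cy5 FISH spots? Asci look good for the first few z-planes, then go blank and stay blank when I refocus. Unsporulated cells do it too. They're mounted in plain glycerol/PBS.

This is almost certainly photobleaching. Cy5 fades quickly in glycerol/PBS without antifade, and every exposure illuminates the whole depth of the cell, so the later planes are bleached before you reach them. To confirm, move to a fresh field and run the stack in reverse. The spots should now appear at the opposite end.

Remount in a fresh oxygen-scavenging buffer. The usual one is 2x SSC, 10 mM Tris at pH 8 and 0.4% glucose, with 1 µl each of 3.7 mg/ml glucose oxidase and catalase suspension per 100 µl. Adding 1 to 2 mM Trolox reduces blinking. Equilibrate the cells for a few minutes without enzymes, then add the complete buffer, seal, and image within a couple of hours, since it acidifies. Unexposed areas of your current slides should still be usable.

If you need slides that keep, try ProLong Diamond or Glass, although curing can flatten asci slightly. Avoid mountants containing p-phenylenediamine, and standard Vectashield, which can degrade or quench Cy5.

Find cells in transmitted light, acquire Cy5 first and DAPI last, and use the lowest power that gives clear spots, with steps of about 0.3 µm. If fading still limits you, relabel with a more stable dye such as ATTO 647N.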